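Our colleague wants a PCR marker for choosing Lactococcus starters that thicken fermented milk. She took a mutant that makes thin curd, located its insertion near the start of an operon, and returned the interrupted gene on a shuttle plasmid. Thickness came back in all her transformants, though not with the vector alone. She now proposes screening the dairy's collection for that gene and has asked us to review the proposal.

The choice of marker assumes that this gene caused the recovery, which her experiment has yet to establish. The insertion may have shut off later genes, and recombination between the cloned gene and the chromosome could have switched them back on. She might then select starters for a gene that merely sits beside the useful one.

Uniform transformants offer no protection, since all can regain downstream expression. Her vector control has no matching sequence with which to recombine. Support for this mechanism is sparse, so her own strains must decide the matter.

Before ordering screening primers, she should repeat the fermentation with parent, mutant, vector control and rescued clones, measuring thickness and downstream transcripts from the same cultures. She should also amplify across the locus from outside the cloned segment to detect repair, and test for plasmid-chromosome junctions.

If thickness returns while the later genes remain off, the candidate marker is worth pursuing. If they are on again, she should first make an unmarked in-frame deletion, complement it from a distant site with minimal shared sequence, and recheck expression.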